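A collection step misleads when part of the target behaves differently from the rest and leaves with the waste.

When bacterial surfactants called rhamnolipids are extracted into solvent, the wrong acidity produces a layer between the liquids. Proteins there probably trap product. Nearly all of it can leave the water while much never reaches the solvent, so weighing the extract understates production.

When bacteria are counted on seedling roots, rinsing shears away much of the thick growth of clumping strains. They then rank too low against dispersed strains. In both procedures, the portion kept is mistaken for the whole.

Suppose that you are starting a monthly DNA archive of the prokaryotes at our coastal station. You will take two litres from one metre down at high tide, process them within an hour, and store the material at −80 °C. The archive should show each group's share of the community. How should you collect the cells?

The obvious choice, a membrane, also divides the target into kept and discarded portions. Filtrate corresponds to the abandoned layer or the rinse, and small cells to the poorly recovered strains. Here escape depends on size and shape, so gentler handling is no cure.

Expect about a tenth of coastal prokaryotes to pass 0.22 µm, or 9-15% with polyethersulfone. They are enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, whose shares would read low.

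1. Collect on 0.22 µm, record the membrane material, and save the filtrate.
2. Count whole water and filtrate by flow cytometry, including dim cells, and record the ratio for every batch.
3. Collect the filtrate's cells on 0.1 µm, noting that a few may still pass.
4. Archive and analyse both filters.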